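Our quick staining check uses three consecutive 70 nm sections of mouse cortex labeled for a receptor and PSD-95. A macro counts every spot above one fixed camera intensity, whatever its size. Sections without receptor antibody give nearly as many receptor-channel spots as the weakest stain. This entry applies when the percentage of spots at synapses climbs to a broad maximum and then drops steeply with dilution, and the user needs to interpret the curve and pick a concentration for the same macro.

A synaptic percentage stays level only when synaptic and nonsynaptic spots disappear in proportion. That tends to happen with validated antibodies under image-normalized, size-filtered detection, where hunting for a peak can select a stain that misses most synapses. This macro uses a fixed intensity cutoff and counts background spots that persist without the antibody. Those spots cannot be diluted away, so the usual reading applies: background dominates the weak end, and the working dilution should come from the broad maximum.

1. Keep exposure, illumination and secondary antibody concentration identical across the series, because a fixed cutoff is meaningful only when intensities are comparable.
2. Align the sections and inspect the detections in a small region. This confirms that the macro is finding visible puncta and that the channels are in register.
3. Count all receptor spots and those within a 0.2 µm window of PSD-95, using equal tissue volumes so that counts can be compared directly.
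4. Process the control without receptor antibody in the same way. It measures the background that remains at every dilution.
5. Plot 100 × synaptic spots ÷ all receptor spots against dilution. Reject the weak end, where total counts approach the control, because little of what is counted there comes from the antibody.
6. Set aside concentrated stains with clearly lower percentages, since excess antibody is probably adding off-target spots.
7. Choose from the broad maximum. Where neighboring dilutions score alike, take the one that detects more synapses, because small differences in percentage may be noise.
8. Confirm the choice on a fresh ribbon and record it with the imaging settings. The result belongs to this counting procedure and should be checked again if the procedure changes.

Do not expect the maximum to reach 100%, since receptors also occur outside synapses.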